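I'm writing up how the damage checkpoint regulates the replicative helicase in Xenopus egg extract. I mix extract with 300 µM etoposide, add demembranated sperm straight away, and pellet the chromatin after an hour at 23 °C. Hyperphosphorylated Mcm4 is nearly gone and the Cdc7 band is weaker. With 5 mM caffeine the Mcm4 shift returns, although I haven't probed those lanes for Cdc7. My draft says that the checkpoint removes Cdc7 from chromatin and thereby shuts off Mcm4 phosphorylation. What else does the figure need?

That draft would probably blame the checkpoint for Cdc7 loss caused by your order of addition. Topoisomerase II loads rapidly onto decondensing sperm, and etoposide traps it there. The nuclei stay small and bind less Cdc7, even in caffeine. Cdc7 normally outpaces the protein phosphatase 1 (PP1) recruited by the checkpoint, so your lost Mcm4 shift probably needs both the kinase shortage and the phosphatase.

The essential change is to give the sperm about 30 minutes before adding etoposide.

1. Start the sperm in extract at 23 °C. Confirm decondensation and nuclear formation under the microscope, then add drug or vehicle. Adjust the wait for each extract, since replication begins soon afterwards.

2. Run additions at 0, 15 and 30 minutes side by side, each with and without 5 mM caffeine. Harvest at 40, 60 and 90 minutes, always counting from sperm addition.

3. Measure nuclear size and probe chromatin for topoisomerase II, Cdc7, Mcm4 and PP1. With the latest addition, expect normal-sized nuclei, less trapped topoisomerase, more Cdc7 and an essentially normal shift. Confirm independently, for example with phosphorylated Chk1, that the checkpoint still fires.

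4. Divide the Mcm4 band into equal top and bottom halves. Percentage hyperphosphorylation is 100 × top signal / total signal.

5. Score rescue protein by protein. If caffeine restores Mcm4 but leaves Cdc7 low after early dosing, describe two effects: checkpoint-independent Cdc7 loss and a checkpoint-dependent drop in phosphorylation. Rescue shows that the checkpoint is needed, without showing that it could act alone.

The evidence on timing is qualitative, and the link between poor assembly and low Cdc7 is an inference. Findings also differ among labs, so let your own timing series settle the wording.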